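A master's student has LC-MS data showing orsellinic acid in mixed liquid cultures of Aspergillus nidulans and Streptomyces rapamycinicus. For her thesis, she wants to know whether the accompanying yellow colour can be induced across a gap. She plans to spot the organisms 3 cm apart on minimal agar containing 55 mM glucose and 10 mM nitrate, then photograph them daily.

**1. Why does it matter that glucose and nitrate are present throughout her plate?**

They support dense fungal growth, in which induction is barely visible. Probably the extra biomass leaves each cell too little of the inducer, polaramycin B. She could see no yellow and infer a need for contact even though a signal diffuses. She should keep the fungus sparse by confining the food to small plugs.

**2. How should she build and read the plates?**

She should pour agar with 0.52 g KCl, 0.815 g KH₂PO₄ and 1.045 g K₂HPO₄ per litre, adding no carbon or nitrogen. Each plate gets two opposing 15 mm wells, with the spacing varied because the best distance is unknown.

One well receives Aspergillus minimal agar with 1% glucose, 10 mM nitrate and any required supplements. The other receives M79 agar, containing 10 g glucose, 10 g peptone, 1 g casamino acids, 2 g yeast extract and 6 g NaCl per litre, at pH 7.2.

She inoculates the first with 1 µL of fungal spores at 5 × 10⁶/mL and the second with 1 µL of bacterial spores at 5 × 10⁸/mL. Over about seven days at 30°C, she looks for yellowing before contact in the thin mycelium nearest the bacterium, with the far side uncoloured. Weak colour calls for still sparser growth.

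**3. What would make the result convincing?**

A fungus-only plate should stay uncoloured, which excludes starvation as the sole cause. Colour should persist, though more faintly, when the bacterium is enclosed in dialysis tubing. She should also extract a grid of 1 cm squares across both colonies, each in 3 mL of acetonitrile, acetic acid and water (79:1:20), and check that absorbance at 400 nm tracks orsellinic and lecanoric acid by LC-MS. Even then, she has not separated density from direct nutrient effects or shown signalling in soil.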